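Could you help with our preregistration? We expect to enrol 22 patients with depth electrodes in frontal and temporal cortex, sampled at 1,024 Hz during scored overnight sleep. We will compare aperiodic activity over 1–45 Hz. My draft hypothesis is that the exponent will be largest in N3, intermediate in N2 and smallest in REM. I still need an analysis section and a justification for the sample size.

I would register a lower knee frequency in N3 as the primary hypothesis. Your ranking describes broadband straight lines, which steepen as the spectral bend moves down. Once the bend is modelled, expect nearly matching exponents, with neither your ordering nor the REM lead often seen at 30–45 Hz.

1. Base power on the knee. Standardized effects are roughly 2 for N3 against either other stage, but only about 0.1 for the exponent. These are tentative, region-level figures, so assume considerably less for patients. Keep REM versus N2 secondary, since that difference is uncertain.
2. Compute Welch spectra with 15-second windows. Fit log10 P(f) = b − log10(k + f^χ), allowing up to eight peaks of width 1–12 Hz.
3. Repeat with k = 0, and compare the fits by BIC within each stage to confirm that the bend is warranted.
4. Compare knee frequency, k^(1/χ), within patients, marking estimates beyond the fitted range.
5. Register an equivalence margin for χ, since a nonsignificant difference cannot show similarity. Report both models' exponents beside the knee.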